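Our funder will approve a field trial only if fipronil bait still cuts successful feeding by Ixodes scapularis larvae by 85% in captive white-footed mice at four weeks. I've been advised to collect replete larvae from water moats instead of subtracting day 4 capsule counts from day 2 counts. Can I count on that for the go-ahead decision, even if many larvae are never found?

Yes. Although upward of a third of applied larvae go unaccounted for, collection detects survivors that subtraction misses. When protection is incomplete, subtraction reads roughly 10 to 15 points higher, enough to pass a bait that should fail your threshold.

Infest about ten mice per group with 40 larvae each, over individual moats. Collect twice daily through day 4 and until live larvae finish feeding. From the mean replete counts for controls (C) and treated mice (T), calculate 100 × (C − T) / C. Seek field approval if that reaches 85%.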